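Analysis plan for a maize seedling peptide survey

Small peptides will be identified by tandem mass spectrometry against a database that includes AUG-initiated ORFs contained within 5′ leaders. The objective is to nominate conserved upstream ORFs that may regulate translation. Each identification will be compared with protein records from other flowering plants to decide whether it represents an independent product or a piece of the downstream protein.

Protein records can place even a real regulatory upstream ORF within the downstream protein. One such family appears fused in approximately a quarter of homologous transcript records, so cross-species protein matches will not trigger rejection.

For each identification, we will classify at least ten homologous transcripts as fused (matching inside the main ORF, in any frame) or separate, and compute the fraction fused. Conserved candidates below 0.3, a workable threshold not shown to surpass others, will be retained. Because apparent fragments also pass, widely fused and borderline candidates will be reported as unresolved.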